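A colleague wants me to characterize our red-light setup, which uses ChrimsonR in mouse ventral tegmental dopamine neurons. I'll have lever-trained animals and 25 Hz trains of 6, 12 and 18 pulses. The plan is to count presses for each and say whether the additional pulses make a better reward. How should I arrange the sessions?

Above all, I'll withhold rewards for 1 s after each train finishes. Mice given 4, 8 or 16 pulses at 25 Hz press alike with instant re-arming, but that pause leaves longer trains ahead.

My settings differ, and so do labs' results. I'll therefore test 6 against 18 pulses in each mouse, pause on and off, counterbalanced. A bigger gap in between-train press rates with the pause means instant re-arming hides differences. I'll also try ratios averaging 5–10 presses, which separate frequencies in rats, though not necessarily lengths.

One second goes in as my default.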